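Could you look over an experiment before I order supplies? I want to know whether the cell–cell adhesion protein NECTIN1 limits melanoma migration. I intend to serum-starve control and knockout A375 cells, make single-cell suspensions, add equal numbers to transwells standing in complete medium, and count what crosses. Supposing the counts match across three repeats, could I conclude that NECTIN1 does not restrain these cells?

No, because that setup can give matching counts even though NECTIN1 does restrain them. Starved A375 controls that face a gradient immediately migrate about as much as knockouts, and so do controls seeded thinly. The likely explanation is missing adherens junctions. Starvation induces these in controls and not in NECTIN1-deficient cells, but neighbours must touch to form them. The essential change is to let a dense population settle on the membrane first.

1. Put 40,000 cells into each 6.5 mm insert with 8 µm pores. With a tenth of that number, expect most of the difference to disappear. Prepare spares of both genotypes.

2. Leave the cells on the inserts for 12 hours with no serum above or below. Read your supplement labels and exclude insulin and IGF1, both of which suppress junction formation in A375.

3. At the end of that period, use spares to confirm that the controls are viable and to stain for junctions. Also count the cells of each genotype that have already reached the underside.

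4. Move the experimental inserts into wells of serum-containing medium and allow 6 hours of migration.

5. Fix the cells, clear the upper surface, stain and count. Subtract the number that crossed before transfer, and compare absolute counts. You should see fewer controls than knockouts.

If the genotypes still match, go back to your checks. With measurable migration and junctions in the controls, you have a credible negative for those conditions. If the controls have no junctions, the experiment has not tested whether junctions restrain movement, however many times you repeat it.

Order enough inserts to cover the spares, and run all three repeats with dense, settled cells.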